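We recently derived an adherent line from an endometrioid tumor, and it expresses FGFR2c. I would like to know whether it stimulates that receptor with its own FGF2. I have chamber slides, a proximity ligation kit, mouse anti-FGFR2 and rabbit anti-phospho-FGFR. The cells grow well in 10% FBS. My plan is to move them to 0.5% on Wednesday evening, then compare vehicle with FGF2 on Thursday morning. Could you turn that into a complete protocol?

Make one major change: keep your main wells in 10% FBS on Wednesday night. Cells may need serum to produce FGF2. If yours do, Thursday's vehicle wells would be dark and the stimulated wells bright, and you would wrongly conclude that they depend on outside ligand.

1. Seed on Monday, allowing about 48 hours to reach 60–70% confluence.
2. On Wednesday, wash and refeed the main arm with 10% FBS and a comparison arm with 0.5%. Leave both for 16 hours.
3. Give extra full-serum wells neutralizing anti-FGF2 or matched IgG overnight. Begin at 25 µg/mL and titrate, as that dose is borrowed from organoid growth work. Avoid mouse and rabbit antibodies, which your probes would detect.
4. During the last 30 minutes, give four wells per arm vehicle, 10 ng/mL FGF2 plus vehicle, 300 nM infigratinib, or FGF2 plus infigratinib. Include 5 µg/mL heparan sulfate throughout.
5. Wash another full-serum well and finish it with 30 minutes in low serum, to check whether serum factors directly account for the signal.
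6. Fix for 30 minutes in 4% paraformaldehyde. Run the ligation assay with single-antibody controls, and divide puncta by nuclei.
7. Stain for FGF2 in wells from each arm that received no ligand.

Cellular FGF2 with high basal counts that infigratinib reduces supports a loop. Extra FGF2 may add little if activation is near its ceiling. If starved cells lose both staining and puncta but still respond to FGF2, starvation probably broke the loop. Neutralization identifies the ligand, and you will need FGF2 knockdown to show that the cells supply it.

This precaution rests on one endometrial line, and other groups' results are mixed. FGF signaling can continue without serum in some sarcoma cells, for example. Compare your two arms before settling on a condition. If FGF2 holds steady, low serum is a sound and cleaner choice.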